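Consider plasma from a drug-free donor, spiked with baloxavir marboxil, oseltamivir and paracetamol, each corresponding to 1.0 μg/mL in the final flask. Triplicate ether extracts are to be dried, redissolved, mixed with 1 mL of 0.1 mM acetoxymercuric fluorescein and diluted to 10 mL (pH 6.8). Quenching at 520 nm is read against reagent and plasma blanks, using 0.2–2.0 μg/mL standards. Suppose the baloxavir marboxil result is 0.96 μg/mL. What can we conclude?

Let's start with what could take fluorescence away. We have 10 μM reagent in the flask and about 1.75 μM baloxavir marboxil. The reagent's mercury favours sulfur, and the drug's thioether is the plausible binding site.

Could the other two drugs be counted as well? Even with complete extraction, we have only about 3 μM oseltamivir and 7 μM paracetamol. Neither contains sulfur, and their amine, amide and phenol groups should bind mercury weakly at these concentrations and this pH. Collisional quenching, with a lifetime of roughly 4 ns and diffusion-limited encounters, would remove less than 0.1% of the light. Neither absorbs appreciably near the blue-green excitation or the emission, so we have no inner-filter effect either.

Could poor extraction be hiding an interference? If we recovered only 75% of the baloxavir marboxil, the other drugs would have to supply about 0.2 μg/mL of apparent signal. That needs both substantial binding, which their structures argue against, and a convenient cancellation. Plasma thiols are more credible quenchers, but proteins and polar thiols largely stay out of ether, and our plasma blank accounts for what comes through.

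So we can conclude that apparent recovery is 96%, with no sign of meaningful interference from oseltamivir or paracetamol at these levels. The method works for this spiked mixture. That does not extend to patient monitoring, because the marboxil prodrug is rapidly converted in the body to baloxavir acid, which would need its own extraction and calibration at considerably lower concentrations.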